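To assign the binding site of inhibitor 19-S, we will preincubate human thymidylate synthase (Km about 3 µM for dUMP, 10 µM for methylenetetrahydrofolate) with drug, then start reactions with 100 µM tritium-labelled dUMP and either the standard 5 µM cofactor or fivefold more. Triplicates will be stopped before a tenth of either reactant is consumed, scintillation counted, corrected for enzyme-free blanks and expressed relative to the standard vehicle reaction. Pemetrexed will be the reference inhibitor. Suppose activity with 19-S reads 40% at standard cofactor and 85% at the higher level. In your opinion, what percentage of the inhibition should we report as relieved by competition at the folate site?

Our counts report dUMP turnover, which rises with cofactor whether or not any drug is displaced. So let's ask what we would see with no competition at all.

At 100 µM, dUMP is essentially saturating, but the cofactor is not. At 5 µM, the enzyme runs at 5/(10 + 5), or 33% of maximum. At 25 µM, it runs at 25/(10 + 25), or 71%. The uninhibited reaction therefore speeds up about 2.14-fold, reading 214% on our scale.

An inhibitor that leaves 40% activity regardless of cofactor would then read 40% × 2.14, or about 86%. That is essentially our 85%. By contrast, a simple competitive inhibitor giving 40% initially would raise the apparent Km to 32.5 µM and read about 130% at the higher level.

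Could preincubation hide real competition? It could if 19-S dissociates slowly compared with the assay, so these numbers cannot exclude binding at the folate site.

We should report no detectable relief, with inhibition about 60% at both concentrations. The tempting 75%, from (85 − 40)/60, comes from using the wrong control. To assign the site, we need a vehicle reaction at each concentration in a cofactor titration, with and without preincubation, and pemetrexed normalised the same way.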